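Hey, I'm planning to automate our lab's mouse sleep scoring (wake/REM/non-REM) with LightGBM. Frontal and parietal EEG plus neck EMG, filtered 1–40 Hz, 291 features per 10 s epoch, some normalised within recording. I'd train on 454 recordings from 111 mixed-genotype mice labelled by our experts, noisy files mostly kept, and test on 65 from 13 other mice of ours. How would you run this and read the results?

LightGBM learns whatever links your features to your labels, including your rigs' quirks and your scorers' habits. That could hurt performance elsewhere, but you're automating your own lab's scoring, so 13 held-out mice from your lab are the right test.

Tune with cross-validation grouped by mouse, use class weights if REM is being missed, and run the test set once. Report the confusion matrix and each stage's precision, recall and F1, including per-mouse results, since REM is rare and overall accuracy hides its errors. Compare stage totals and bout lengths with manual scoring too. If agreement approaches that between your experts, go ahead and use it for routine scoring.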